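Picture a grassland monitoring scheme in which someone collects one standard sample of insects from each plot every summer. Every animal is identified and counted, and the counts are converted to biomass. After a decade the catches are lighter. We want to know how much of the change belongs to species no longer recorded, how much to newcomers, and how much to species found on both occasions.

Split each sample's individuals randomly into two halves, and partition the biomass difference between them in both directions. No time separates the halves, so their apparent losses and gains give you sampling noise at zero years. Now compare those same halves across years, and see how each component departs from that starting point. This keeps real decline out of your baseline, whereas reshuffling pooled years with their totals fixed reproduces the decline and calls it chance. Validation is limited, and clumping can make halves too alike, so check against field replicates where you have them.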